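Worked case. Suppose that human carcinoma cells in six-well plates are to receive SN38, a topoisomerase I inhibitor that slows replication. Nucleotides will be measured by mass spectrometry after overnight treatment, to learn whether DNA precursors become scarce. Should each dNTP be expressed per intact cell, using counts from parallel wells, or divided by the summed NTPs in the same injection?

The treatment can act on both the quantity of interest and its yardstick. Anything made continuously tends to build up when its use slows, but a ratio conceals that gain if the denominator grows faster.

SN38 acts downstream of ribonucleotide reductase, so dNTP production can continue as demand drops. It can also raise major NTPs per cell two- to threefold. If NTPs double, an unchanged dNTP appears halved, suggesting a shortage that does not exist.

Choose amounts per intact cell, and expect modest accumulation, perhaps mainly of dATP and dTTP. Results vary between laboratories, so verify the pattern by measuring all four dNTPs and all four NTPs at several doses, with viability alongside. Use summed NTPs as the denominator only if their amount per intact cell proves the same with and without the drug.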